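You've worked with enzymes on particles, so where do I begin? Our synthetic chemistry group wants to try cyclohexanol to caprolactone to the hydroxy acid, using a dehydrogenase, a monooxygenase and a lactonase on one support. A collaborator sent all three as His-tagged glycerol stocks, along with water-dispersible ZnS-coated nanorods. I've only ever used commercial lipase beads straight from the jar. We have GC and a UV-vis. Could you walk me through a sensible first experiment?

Start by getting the cascade working without rods. Confirm that the dehydrogenase accepts NADP+, since the monooxygenase usually needs NADPH, and check each at 340 nm with its own substrate.

Try 0.5 mL containing 1 µM of each enzyme, 5 mM cyclohexanol and 0.5 mM NADP+ in 100 mM HEPES, pH 8. Shake at 25 °C in a capped 4 mL vial for oxygen. At 0, 1, 4 and 24 hours, extract samples with ethyl acetate containing a GC standard. The acid needs derivatizing, so include a lactonase-free reaction to see caprolactone.

Next, put rods in buffer (try 25, 100 and 250 nM) and add the enzymes in reaction order, 10 minutes apart, since fast binding may fix which become neighbors. This doesn't always improve the rate, so also try premixing the enzymes and adding rods last. Incubate for two hours at 4 °C and compare both with free enzymes. Avoid imidazole and EDTA, and keep stocks cold, especially the fragile monooxygenase.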